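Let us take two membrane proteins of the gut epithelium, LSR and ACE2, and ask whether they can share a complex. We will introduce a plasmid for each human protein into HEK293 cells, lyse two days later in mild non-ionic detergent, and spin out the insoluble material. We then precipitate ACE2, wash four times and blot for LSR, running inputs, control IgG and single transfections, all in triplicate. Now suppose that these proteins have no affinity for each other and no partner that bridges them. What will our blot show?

We might worry that making so much of two membrane proteins in kidney-derived cells would push them together. High concentration can indeed fill out a weak interaction that would hardly occur in the gut, but here we have supposed there is no affinity and no bridge for it to exploit. Mere neighbours in a membrane part company when detergent dissolves the bilayer. To travel together, they would have to remain trapped in aggregates or undissolved membrane patches. Our spin removes most of that material, and four washes dilute away loosely carried protein. Any LSR that simply sticks to beads or antibody would also appear in the IgG and LSR-only controls.

We should therefore see a strong LSR band in the inputs from cells given its plasmid, and reprobing should confirm that ACE2 was recovered. In all three replicates, the ACE2 precipitate from doubly transfected cells will show no LSR band, or at most a faint trace comparable to the controls.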